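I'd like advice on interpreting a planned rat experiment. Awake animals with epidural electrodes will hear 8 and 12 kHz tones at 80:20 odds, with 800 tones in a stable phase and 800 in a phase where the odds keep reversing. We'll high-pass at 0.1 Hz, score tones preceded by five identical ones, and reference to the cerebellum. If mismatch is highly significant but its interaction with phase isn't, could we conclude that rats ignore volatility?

That argument uses success at detecting something large to vouch for a test of something smaller. But asking whether an effect changes means splitting the observations and subtracting again, which roughly doubles the measurement error. When an entry criterion has already thinned the data, a real change can easily go undetected.

Your criterion admits only about 53 deviants per phase before movement artefacts take their share, and the filter lets drift through. Such counts are marginal for this interaction in human scalp EEG. Epidural signals may be cleaner, so I can only suspect the same weakness, but you could end up denying rats an ability that they have. A nonsignificant test alone wouldn't support your conclusion.

Prespecify a minimum of two identical preceding tones, which should yield about 128 deviants per phase, and use the third tone of each run as the standard. Confirm those counts in your sequences, and check that short runs elicit mismatch in rats. Report the five-tone analysis alongside, where a similar but less precise estimate would point to low power. Argue for little or no modulation only if the two-tone confidence interval excludes the smallest effect that you'd care about.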